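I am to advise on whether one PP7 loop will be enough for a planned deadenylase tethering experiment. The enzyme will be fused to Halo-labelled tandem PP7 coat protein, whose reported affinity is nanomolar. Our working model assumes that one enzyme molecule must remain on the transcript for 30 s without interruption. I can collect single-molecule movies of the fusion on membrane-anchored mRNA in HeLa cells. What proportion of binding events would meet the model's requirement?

Everything turns on the length of individual visits, and affinity doesn't tell me that. Without an effector, the coat protein averages about 3.6 s on a single anchored loop in U-2 OS cells. For exponential dwells, the fraction exceeding 30 s is exp(−30/mean), which at that mean is almost nothing. I can't assume the same value for our fusion in HeLa cells, so I must measure it.

I'll use sparse labelling and 100 ms exposures, making sure that visits cover several frames. Slow imaging would miss brief visits and could merge successive ones into an apparent long stay. I'll collect on-times without filtering for long colocalisation and check that they look exponential before using the formula.

Bleaching could make a good tether look poor. I'll therefore watch that the RNA persists, span eightfold in laser power and include a roughly tenfold weaker loop. If power shortens dwell, I'll reduce the light and treat my estimate as a lower bound.

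If dwell is only seconds, is independent of power and shortens on the weaker loop, I'll advise against relying on one loop for a 30 s hold.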